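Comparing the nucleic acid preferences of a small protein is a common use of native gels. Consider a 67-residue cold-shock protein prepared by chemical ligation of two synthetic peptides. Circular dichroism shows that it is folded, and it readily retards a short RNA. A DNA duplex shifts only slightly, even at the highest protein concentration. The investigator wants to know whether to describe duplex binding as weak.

RNA-binding proteins isolated from cells can retain cellular RNA, even after denaturing purification, and that RNA can conceal an affinity for DNA. For those preparations, a faint shift should be judged only after comparing RNase-digested and mock-digested protein, checking solubility and RNA removal, and testing the enzyme alone with DNA.

The protein in this example was built from synthetic peptides. No stage of its preparation exposed it to cellular RNA, so a digestion step would serve no purpose, and the titration can be read directly.

Hold the duplex concentration constant, allow the reactions to equilibrate, and include probe-only and protein-only lanes. After subtracting background, divide the shifted signal by the sum of the shifted and free signals. Plot this fraction against protein concentration. When probe is scarce relative to protein, half-maximal binding estimates the apparent dissociation constant. If less than half the probe shifts, state that the constant exceeds the highest concentration tested.

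Weak duplex binding is the appropriate description for these assay conditions. Binding to single-stranded DNA is a separate question.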